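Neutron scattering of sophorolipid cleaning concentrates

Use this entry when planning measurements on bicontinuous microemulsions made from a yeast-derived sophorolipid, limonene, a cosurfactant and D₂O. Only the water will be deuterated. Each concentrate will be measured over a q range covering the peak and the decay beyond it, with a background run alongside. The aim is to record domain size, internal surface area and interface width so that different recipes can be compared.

Sophorolipids carry a bulky hydrogenous sugar headgroup, so a good tail fit is not enough. With di-rhamnolipid, good Porod fits give half or less of the usual ethoxylate roughness and an area roughly 10–50% high for the domain size. That is known for technical-grade material with isopropyl myristate and alkanediols, at equal oil and water volumes and 35 °C. Whether it extends to sophorolipids in limonene is not established, so do not assume an exemption.

1. Fit the correlation peak by itself with the Teubner–Strey model. Record the period d and correlation length ξ, and take d/2 as the domain size. Fitting separately keeps the tail from influencing your main results.

2. Correct strongly scattering samples for multiple scattering, because it lowers ξ and makes them look less ordered.

3. Subtract the background and fit I = Kq⁻⁴exp(−q²t²) at high q. This supplies the amplitude K and roughness t, on the assumption of one blurred step between water and oil.

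4. Plot q⁴exp(q²t²)I against q and look for a plateau after the peak. If a broad shoulder spans the region, as it does for salt-free di-rhamnolipid at pH 8, withhold t and S/V, because there is no Porod region to support them.

5. Otherwise calculate S/V = πφ(1−φ)K/Q. Here Q is the invariant, ∫q²I dq, and φ is oil volume divided by oil-plus-water volume.

6. Compare S/V with 14φ(1−φ)/d, using the full period. An excess larger than your fit and background uncertainty shows that the concentrate shares the discrepancy. The prefactor comes from ethoxylates, so the comparison cannot identify the true area.

7. Enter t and S/V as apparent, even with a plateau, since di-rhamnolipid gives unusual values on a plateau too. Never describe an interface as sharp because t is small.

8. Compare and select recipes using d and ξ.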